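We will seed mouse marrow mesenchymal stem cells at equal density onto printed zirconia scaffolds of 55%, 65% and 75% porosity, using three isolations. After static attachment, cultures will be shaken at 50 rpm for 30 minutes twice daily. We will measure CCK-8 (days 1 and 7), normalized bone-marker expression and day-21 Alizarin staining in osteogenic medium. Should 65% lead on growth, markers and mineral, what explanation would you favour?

Changing porosity also changes surface area, pore openness and the number of cells caught during seeding, so equal cell input need not give equal starting populations.

Unequal retention could inflate later CCK-8 and mineral signals, and higher density can itself encourage differentiation. However, more open scaffolds generally let more cells fall through, which would tend to favour 55% rather than produce a peak at 65%. The day-1 reading also exposes any substantial head start. A lead in the day-7 to day-1 ratio, together with higher normalized markers, would be hard to attribute to starting numbers. Retention becomes a serious explanation only if the day-1 advantage is comparable to the later one.

Assay background may not cancel either. Alizarin can adsorb to zirconia, and different architectures trap different amounts of dye, so each porosity needs a cell-free blank kept in osteogenic medium. Well-sintered, washed zirconia should give modest background relative to established mineral, and dye binding cannot raise growth or marker expression. Agreement among the three readouts therefore argues against a staining artefact.

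The favoured explanation is that 65% offers the best balance between transport and usable surface. At 55%, narrower passages restrict oxygen and nutrient exchange and cell entry, particularly with only an hour of shaking daily. At 75%, exchange is easier, but wider gaps and sparser struts make bridging, cell contact and matrix accumulation harder. Stiffness is an unlikely cause, since zirconia is effectively rigid to a cell at all three porosities. The optimum would apply to this architecture and culture regime, and imaging live cells through the scaffold depth would test the explanation.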